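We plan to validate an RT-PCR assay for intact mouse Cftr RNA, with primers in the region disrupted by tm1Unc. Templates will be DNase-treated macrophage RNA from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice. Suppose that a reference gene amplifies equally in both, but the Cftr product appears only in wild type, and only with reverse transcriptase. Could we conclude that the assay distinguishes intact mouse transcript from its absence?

Genomic DNA is the usual worry, but it cannot explain a product that requires reverse transcriptase.

A subtler concern is that the negative sample contains a gene only presumed inactive. Parts described as unresponsive often retain activity and lift the baseline. A plant receptor redesigned for a new chemical, for example, still responds to high doses of its old hormone, probably through leftover affinity. Here the nominally intestinal human transgene is expressed in macrophages, which is why normal cytokine responses in these cells cannot show that CFTR is unnecessary.

Our question, however, concerns only the mouse transcript. Human RNA is probably present, but cross-reaction with it would add a product to the knockout sample, and that sample is blank. Nor can it explain the wild-type product, since those mice have no transgene. The conclusion stands, and the assay can be used for mouse Cftr with no change of donors.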